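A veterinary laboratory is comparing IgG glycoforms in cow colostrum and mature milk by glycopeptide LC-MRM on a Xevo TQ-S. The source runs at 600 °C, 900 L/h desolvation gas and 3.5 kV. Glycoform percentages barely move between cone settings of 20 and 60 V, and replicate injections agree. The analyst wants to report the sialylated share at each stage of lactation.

**1. Do the steady percentages show that the glycopeptides arrive intact?**

They do not. On this instrument, sialic acid loss can depend on desolvation temperature, gas flow and, more weakly, capillary voltage. The same damage then occurs at every cone setting, reproducibly making the IgG look less sialylated.

**2. What measurement would reveal the loss?**

At a sialylated glycopeptide's retention time, integrate its area P and the area D of the form with one fewer sialic acid. The fragmentation readout is F = D/(D + P). The cow's own smaller glycoform must elute separately, or a pure standard is needed.

**3. How should the analyst choose new settings?**

She should test all eight low and high combinations of temperature, gas and capillary voltage, with repeated center runs near 400 °C, 400 L/h and 3 kV. After modeling F and parent signal, she should take the lowest F that leaves adequate signal. Those starting values rest on one peptide backbone at 0.15 mL/min, so her own F must decide. Cone and offset can be set for sensitivity if F ignores them.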